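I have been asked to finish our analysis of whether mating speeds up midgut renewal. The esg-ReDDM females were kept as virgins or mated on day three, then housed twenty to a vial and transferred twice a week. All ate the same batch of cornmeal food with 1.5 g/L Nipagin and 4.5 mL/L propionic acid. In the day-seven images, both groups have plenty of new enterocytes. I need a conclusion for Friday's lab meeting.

I would normally compare the means and report no effect, but that assumes one batch of food gives both groups the same environment. Virgin vials can grow microbial slime, probably because no larvae churn the surface. Microbial stress can raise stem cell divisions severalfold, enough to hide the mating response. Full renewal takes roughly four weeks, so my virgins look too active for day seven.

First I will house virgins exactly as before and look daily for a glossy or sticky film. If it appears, I will rerun both groups at 1.5 and 3 g/L Nipagin with solvent matched, moving the higher-dose flies every one or two days. That dose comes from bench experience alone, so I must confirm clean surfaces and normal survival and laying.

I will log surfaces at each transfer, exclude slimy vials from the clean comparison by a rule set now, and report exclusions by group. Vials will be my replicates for the mated/virgin ratio. If virgin renewal drops and a gap opens, husbandry probably explained the match. On Friday I will call the question unresolved.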